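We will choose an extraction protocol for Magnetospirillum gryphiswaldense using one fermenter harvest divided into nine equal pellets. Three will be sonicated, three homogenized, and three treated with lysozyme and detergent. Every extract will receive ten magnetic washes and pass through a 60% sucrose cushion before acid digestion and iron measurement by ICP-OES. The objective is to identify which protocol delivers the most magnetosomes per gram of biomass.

Iron alone will not determine the ranking. Unlysed cells are magnetic and can survive both purification stages, bringing trapped crystals and other cellular iron. Poorer lysis can therefore look like higher yield.

For every pellet, we will count cells with a permeant DNA stain before and after disruption. The ratio of after to before, adjusted for volume, is the unlysed fraction u. We will then calculate:

Measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)].

Magnetite's share of cellular iron, f, will span 0.25 to 0.45. Recovery of cells relative to free magnetosomes, k, will span 0 to 1. At equal recovery, 90% lysis implies an overestimate of roughly 25–45%. Differences within the calculated range will not count as better yield.

Before digestion, we will search many low-magnification electron microscopy fields, and any extract containing cells will be disrupted and purified again.

Because the calculation is not a validated correction, we will also compare a redisrupted, rewashed aliquot with one that is only rewashed. Extra iron loss as cells disappear will support carryover.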